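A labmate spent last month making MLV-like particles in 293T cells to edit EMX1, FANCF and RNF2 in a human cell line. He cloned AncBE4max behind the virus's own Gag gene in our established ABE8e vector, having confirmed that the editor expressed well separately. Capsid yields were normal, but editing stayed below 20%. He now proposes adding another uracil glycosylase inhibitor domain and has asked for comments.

Swapping editors and then blaming repair is the usual route, but it assumes that enough editor was packaged. Native Gag codons can limit the fusion, and neither normal capsid yield, separate expression nor ABE8e's success excludes that. He should first humanize only the fusion's Gag codons, preserving the amino acids, and prepare both versions together. He can then compare editor-to-p30 ratios by ELISA and matched-dose editing at all three sites. Improvement in both implicates supply. Extra cargo without extra editing makes repair worth pursuing. Whether recoding outperforms additional inhibitor remains untested.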